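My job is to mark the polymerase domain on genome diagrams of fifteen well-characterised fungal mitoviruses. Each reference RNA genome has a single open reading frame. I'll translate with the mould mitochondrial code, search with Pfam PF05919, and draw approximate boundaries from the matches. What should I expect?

Premature stops at UGA would be most people's worry, but this code correctly reads it as tryptophan.

I'm also relying on a family model to recognise a protein, and such models accept any family that was mixed into their training. PF05919's alignment has included reverse transcriptase relatives. Among cellular proteins, then, a strong hit needn't be viral, and I'd have to separate the alignment's two branches, model each, and keep hits scoring better as RNA-dependent RNA polymerases.

But that mistake requires a protein that could be something else. My inputs are established mitoviruses, whose sole protein is their RNA polymerase, and the search only locates a domain already known to be there. I expect a clear match in each, covering the catalytic core. I'll run the ordinary search and draw the diagrams.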